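A stroke researcher used to mice would expect small injected clots to remain in the brain for days. In rats, they can block vessels and then vanish within one day, by a route still undetermined, leaving nothing to count on the borrowed schedule.

Vision researchers can be too late by a mere second. Motion illusions briefly constrict the pupil, and trimming the start of the recording leaves only the rebound, which resembles dilation. In each case, the system undoes an effect before it is measured.

Worked case

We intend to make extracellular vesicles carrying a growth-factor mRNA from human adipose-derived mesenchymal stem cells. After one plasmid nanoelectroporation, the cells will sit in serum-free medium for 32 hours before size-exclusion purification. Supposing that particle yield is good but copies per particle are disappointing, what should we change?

One distant endpoint again hides the course of a triggered response. Loading corresponds to the fleeting clot or constriction, except that its products collect in the dish. Later, emptier vesicles dilute them, making loading look weak throughout, so the remedy is to stop sooner.

Vesicle mRNA in this system is highest at roughly 8 hours, as early as cellular mRNA. Release is greatest at about 12, and cargo dwindles while expression and secretion stay strong. Take successive 4-hour fractions from poration, count particles and transcript copies in each, and calculate cumulative copies per particle for every stopping time. Try 0–16 hours first, or end at 8–12 hours to favour loading.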